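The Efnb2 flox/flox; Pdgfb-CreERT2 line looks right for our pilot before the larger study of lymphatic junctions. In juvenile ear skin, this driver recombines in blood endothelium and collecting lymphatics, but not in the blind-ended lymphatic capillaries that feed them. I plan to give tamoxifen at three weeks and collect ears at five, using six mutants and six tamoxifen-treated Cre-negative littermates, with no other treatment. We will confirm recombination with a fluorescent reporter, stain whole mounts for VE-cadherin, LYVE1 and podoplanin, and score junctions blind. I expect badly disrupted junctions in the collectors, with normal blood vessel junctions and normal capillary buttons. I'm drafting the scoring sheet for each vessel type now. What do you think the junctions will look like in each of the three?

Let's start with the collectors, since they actually lose the gene. EphrinB2 signals through EphB4 to help regulate the cytoskeletal tension that keeps lymphatic junctions stable, so after two weeks, ragged or interrupted VE-cadherin lines seem reasonable. Blood endothelium loses it too, but those vessels are comparatively settled by three weeks and have substantial support from mural cells and basement membrane. I'd expect them to hold, especially with no inflammatory challenge.

Could the tools change junctions themselves? Both groups get tamoxifen, so that is covered. Activated CreERT2 can stress endothelium, and Cre-negative littermates won't reveal that. It limits attribution to Efnb2, although normal junctions in recombined blood vessels would argue against general toxicity.

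Then there are the capillaries. The driver spares their gene, but what else does deleting it in collectors do? Those vessels are the capillaries' only outlet, and ephrinB2 also helps maintain their valves. If the collectors are as badly disrupted as you expect, they will probably leak and move lymph poorly. The capillaries feeding them would then experience altered pressure and reduced flow for some part of those two weeks.

Would buttons care? I think so. They form by remodelling continuous zippers, that maturation continues after birth, and they can revert when their surroundings change. Lymphatic endothelium is sensitive to flow and stretch, and these ears are still growing. So genetically normal capillaries could fail to finish making buttons, or lose some they had. A negative reporter would support their being unrecombined, but couldn't tell you that they were unaffected.

That matters for the sheet, because a zippered capillary looks beautifully intact. With only “normal” and “disrupted” as choices, you could miss it. I'd score every vessel type as button, intermediate, continuous or fragmented, recording the proportions. I'd also identify capillaries by their blind ends together with LYVE1, so that a zippered one isn't mistaken for a collector.

My expectation, then, is continuous, essentially normal junctions in blood vessels, disorganized and broken junctions in collectors, and fewer mature buttons with more intermediate or zipper-like junctions in capillaries. That last prediction is the least certain, but I'd run the pilot with the capillaries scored as a real outcome.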